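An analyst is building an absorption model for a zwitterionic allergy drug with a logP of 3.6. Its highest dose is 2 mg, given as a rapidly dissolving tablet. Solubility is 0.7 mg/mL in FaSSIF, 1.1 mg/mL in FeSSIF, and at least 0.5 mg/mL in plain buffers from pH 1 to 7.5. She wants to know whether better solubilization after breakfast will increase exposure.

**When can standard media understate a food effect?**

They can when a lipophilic zwitterion's fasted absorption is limited by micellar solubility. They omit oleic acid, which may roughly halve that solubility.

**Does that apply here?**

No. Even without micelles, 250 mL of buffer dissolves at least 125 mg, over sixty times the dose. Micelle composition cannot make this dose solubility-limited.

**How should she proceed?**

She should fit partition coefficients to her existing FaSSIF and FeSSIF values and simulate both states as usual, expecting no meaningful gain from extra solubilization after breakfast.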